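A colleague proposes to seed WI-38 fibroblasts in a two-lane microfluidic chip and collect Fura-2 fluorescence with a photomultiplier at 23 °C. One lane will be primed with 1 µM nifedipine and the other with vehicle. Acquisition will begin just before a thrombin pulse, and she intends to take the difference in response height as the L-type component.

Each height is a peak ratio minus the ratio just before stimulation, so anything that priming does is built into the result. In conventional imaging, this nifedipine treatment raises the WI-38 Fura-2 signal by itself. She should expect the same on a chip, where it could pass for block or conceal it.

She should acquire two minutes before priming, continue through the full exposure to fresh, light-shielded drug or vehicle at her working illumination, and finish with thrombin. A rise confined to the drug lane disqualifies nifedipine.

The reason for the rise remains open. Another signalling route, perhaps the calcium-sensing receptor, is one candidate. An ultraviolet breakdown product that alters calcium or the ratio is another. Her control will not distinguish them, and her next move is the same for either.

I recommend trying about 50 mM KCl in exchange for equimolar NaCl, followed by an unrelated L-type blocker if entry occurs. That pairing has yet to be established for these cells. She should claim an L-type component only if the blocker has no effect alone and suppresses both potassium and thrombin responses.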